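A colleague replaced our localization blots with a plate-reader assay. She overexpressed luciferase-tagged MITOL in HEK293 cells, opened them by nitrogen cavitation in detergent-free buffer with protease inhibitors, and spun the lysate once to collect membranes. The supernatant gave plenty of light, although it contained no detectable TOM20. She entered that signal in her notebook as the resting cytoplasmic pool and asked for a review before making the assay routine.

The notebook entry goes beyond the data. Cavitation produces a homogenate just as a Dounce does, and a luminometer cannot tell when a protein became soluble. Tagged MITOL can come off mitochondria in substantial amounts during preparation, even though it spans the membrane four times. TOM20 can remain in place throughout, so its absence offers no reassurance. Continued extraction by p97/VCP is a plausible cause.

She should repeat the run with 10 µM NMS-873 in the cavitation buffer to inhibit p97, keeping everything cold and moving quickly. The cultures themselves should remain untreated. After removing nuclei, she should collect a 3,000 × g pellet, a 100,000 × g pellet and the remaining liquid. Reading equal cell equivalents in matched buffer then gives:

Released share = final supernatant / (both pellets + final supernatant).

The denominator should agree with the input signal. A parallel vehicle sample is essential, since the inhibitor's contribution has not been separated from that of the spins. A lower share with inhibitor would point to release during handling. Any claim of a cytoplasmic pool also needs imaging of intact cells.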